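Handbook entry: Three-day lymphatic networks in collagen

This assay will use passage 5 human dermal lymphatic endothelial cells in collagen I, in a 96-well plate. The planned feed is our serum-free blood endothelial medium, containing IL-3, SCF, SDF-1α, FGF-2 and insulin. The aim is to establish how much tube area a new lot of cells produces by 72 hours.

1. Supplement the very first feed with 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin. On the five factors alone, lymphatic cells make mostly cords that appear to fall apart. With these drugs, they make branched, open tubes in two to three days.
2. Prepare that feed in Medium 199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and 40 ng/mL each of IL-3, SCF and SDF-1α, because the drugs are used on top of the usual factors.
3. Cast 2 million cells/mL in 2.5 mg/mL collagen I. Allow 30 minutes for polymerization, then feed immediately so that the drugs are present from the start.
4. Change the medium at 48 hours, including every factor and drug to keep conditions constant.
5. Fix at 72 hours, since longer cultures would need their own check.
6. Examine CD31-stained gels in confocal cross-section, because cords can resemble tubes from above. Stain the others with toluidine blue, and report the lot's tube area from predetermined positions to avoid favoring attractive fields.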